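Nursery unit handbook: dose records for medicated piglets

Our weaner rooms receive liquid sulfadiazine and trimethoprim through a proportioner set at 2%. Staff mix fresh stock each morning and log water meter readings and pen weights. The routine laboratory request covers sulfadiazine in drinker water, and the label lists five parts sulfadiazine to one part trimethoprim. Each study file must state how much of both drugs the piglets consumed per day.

1. Add trimethoprim to the laboratory request. Dividing sulfadiazine by five could overstate it tenfold or more, because trimethoprim can be lost while its partner arrives on target.
2. Divide each target by 0.02 and hold stock of that strength for 24 hours in nursery water at nursery temperature. Deposits signal trouble, although uniform appearance proves nothing about delivery.
3. Assay both drugs in stock and at several drinkers, before renewal and 1, 4, 8 and 12 hours afterwards. Only drinker samples show what piglets swallow.
4. Divide results by targets. Two low early values suggest filling lines, whereas one persistently low value indicates selective loss.
5. Sum concentration (mg/L) × intake (L/kg) across each day's intervals, since both vary. Record any unassayed drug as "not determined".
6. Check daily for deposits, then flush and resample after treatment, because trimethoprim can linger for days.
7. If recovery is poor, try weaker stock at a higher pump setting and reassay. Evidence on the size of these losses is limited, so never apply a fixed correction.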